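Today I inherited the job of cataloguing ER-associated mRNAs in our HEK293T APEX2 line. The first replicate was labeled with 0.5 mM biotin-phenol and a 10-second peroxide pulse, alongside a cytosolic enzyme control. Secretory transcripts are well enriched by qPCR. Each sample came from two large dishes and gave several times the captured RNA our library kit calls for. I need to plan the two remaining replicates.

Is there any reason to alter the labeling? The 0.5 mM dose is a holdover from protein work, and it sacrifices RNA yield. That hurts when there are so few cells, or the compartment is so small, that the eluate cannot support a good library. In that position I would load 5 mM biotin-aniline, since taking biotin-phenol that high brings in off-target RNA.

But these dishes already supply several libraries' worth apiece, so yield is not limiting me. Nor would extra RNA necessarily lengthen the catalogue. At the ER, ordinary APEX2 with this probe and a short pulse is about as specific and can cover slightly more transcripts. Switching would also leave my first replicate unmatched.

I'll keep the recipe: 0.5 mM biotin-phenol for 30 minutes at 37°C, 1 mM peroxide for 10 seconds, and three quenching washes with ascorbate, azide and Trolox. Extraction, DNase treatment and streptavidin capture follow directly. The cytosolic line gets identical handling, and I'll choose the enrichment cutoff by ROC analysis of known secretory and nonsecretory mRNAs.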